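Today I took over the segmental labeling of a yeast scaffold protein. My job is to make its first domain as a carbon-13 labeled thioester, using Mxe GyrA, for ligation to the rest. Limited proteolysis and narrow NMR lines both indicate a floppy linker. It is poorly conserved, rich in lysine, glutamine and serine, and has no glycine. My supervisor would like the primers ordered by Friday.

My instinct is to stop at a lysine, since it is native and the tables like it. But I only collect thioester from fusion that survives until harvest. In a warm culture, Lys or Gln may shed nearly half my expensive domain as a dead-end acid. Gly should shed around a tenth at most, and this linker ought to tolerate a substitution. I will order primers placing Gly directly before the intein, plus a pair for a native site.

I cannot assume it will work, since the evidence is sparse and other groups have had mixed luck. Both constructs get six unlabeled hours at 25 °C and a thiol-free gel. Once I divide intensities by masses, the free intein's share of intein plus fusion gives the loss.

Gly is reputedly slow to release, so I will allow at least 12 hours at room temperature in 200 mM MESNA with strong HEPES buffering at pH 7.4, then inspect the chitin beads. I will buy isotope only after a ligation near 1 mM gives functional scaffold.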